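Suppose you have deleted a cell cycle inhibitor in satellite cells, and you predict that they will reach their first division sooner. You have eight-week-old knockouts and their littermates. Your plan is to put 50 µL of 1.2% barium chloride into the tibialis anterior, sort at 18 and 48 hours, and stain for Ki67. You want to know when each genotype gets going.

Run that as written, and you will probably report a timetable that is too slow. So much solution kills most of the satellite cells within 18 hours and holds back division in the rest. If your knockout merely tolerates the injury better, you might even mistake that for faster activation. And good healing afterwards proves nothing, because proliferation catches up by about day four.

Give both genotypes 10 µL instead. With the animal anaesthetised and given pain relief, deliver it from a microsyringe along the muscle as you withdraw. You will still lose around half the cells, so include uninjured mice of each genotype, and divide the injured count by the uninjured count. Show that fraction and the absolute numbers beside every Ki67 percentage. Remember, too, that Ki67 tells you a cell is cycling, without telling you that it has divided.

Is ten the ideal volume? The evidence is too thin to say. Cut pilot sections at several levels, count Pax7-positive cells, and work on your needle placement if you find spared regions.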